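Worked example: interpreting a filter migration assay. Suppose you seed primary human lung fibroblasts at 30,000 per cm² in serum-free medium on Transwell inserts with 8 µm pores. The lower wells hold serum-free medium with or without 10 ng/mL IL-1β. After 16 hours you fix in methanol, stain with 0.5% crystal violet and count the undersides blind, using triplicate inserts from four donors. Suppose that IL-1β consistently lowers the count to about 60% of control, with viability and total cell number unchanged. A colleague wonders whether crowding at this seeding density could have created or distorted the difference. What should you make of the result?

My first step is to work out how crowded the filter is. At 30,000 cells per cm², each cell has about 3,300 µm², a square roughly 58 µm across. Spread fibroblasts will touch their neighbours, but they won't be piled up. A typical 8 µm membrane has roughly 100,000 pores per cm², or about three per cell, so competition for pores should be modest.

Would any crowding effect really cancel? Both groups start at the same density, and total number and viability stay equal, so IL-1β hasn't left one group more crowded or with fewer cells able to cross. If pores or underside space became limiting, the faster controls would meet that ceiling first, shrinking the difference. To create a 40% deficit, crowding would have to act much more strongly on treated cells. IL-1β might make them adhere more to one another, but that would be a mechanism of its effect on migration.

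I also notice that the cytokine starts only in the lower well, so treated cells experience a gradient as well as exposure. A protein of about 17 kDa will diffuse through the filter and reach the cells early in the 16 hours, with the gradient weakening over time. I therefore can't separate general slowing from a directional response, and I wouldn't call this repulsion. That limits the mechanistic claim without changing the observation that fewer cells cross.

I would take the result at face value: 10 ng/mL IL-1β reduces migration of these fibroblasts across the filter by about 40% under serum-free conditions, consistently across four donors. Crowding is unlikely to have created or materially distorted the difference, and I wouldn't need a density titration to draw that conclusion.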